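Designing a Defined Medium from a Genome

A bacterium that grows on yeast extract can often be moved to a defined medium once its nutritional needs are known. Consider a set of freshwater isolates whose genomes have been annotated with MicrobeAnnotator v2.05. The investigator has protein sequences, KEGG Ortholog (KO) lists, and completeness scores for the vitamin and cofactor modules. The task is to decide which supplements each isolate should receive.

Omitting a vitamin is sensible only if the genes for making it are real. This annotator admits even meaningless matches when a KOfam profile has no bit score threshold, so an isolate may appear to make something it must be fed. Selecting only KOfam calls leaves that error intact.

Begin by striking out every KO that lacks a numeric threshold in the metadata of the release used. Reinstate a hit only if it scores at least as well as the profile's weakest training sequence. Where that test is impossible, treat dependent modules as unassessed and supply the vitamin.

Apply the published thresholds to the remaining profiles. Next, recover divergent enzymes by gathering each unannotated protein's unfiltered hits with E ≤ 1e-5 and bit score ≥ 0.5 × threshold. Annotate the protein only when these hits are unanimous. Compute completeness from the accepted hit with the smallest e-value per protein.

Recovered enzymes may act on related substrates, so confirm each proposed omission by serial transfer with and without the supplement.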